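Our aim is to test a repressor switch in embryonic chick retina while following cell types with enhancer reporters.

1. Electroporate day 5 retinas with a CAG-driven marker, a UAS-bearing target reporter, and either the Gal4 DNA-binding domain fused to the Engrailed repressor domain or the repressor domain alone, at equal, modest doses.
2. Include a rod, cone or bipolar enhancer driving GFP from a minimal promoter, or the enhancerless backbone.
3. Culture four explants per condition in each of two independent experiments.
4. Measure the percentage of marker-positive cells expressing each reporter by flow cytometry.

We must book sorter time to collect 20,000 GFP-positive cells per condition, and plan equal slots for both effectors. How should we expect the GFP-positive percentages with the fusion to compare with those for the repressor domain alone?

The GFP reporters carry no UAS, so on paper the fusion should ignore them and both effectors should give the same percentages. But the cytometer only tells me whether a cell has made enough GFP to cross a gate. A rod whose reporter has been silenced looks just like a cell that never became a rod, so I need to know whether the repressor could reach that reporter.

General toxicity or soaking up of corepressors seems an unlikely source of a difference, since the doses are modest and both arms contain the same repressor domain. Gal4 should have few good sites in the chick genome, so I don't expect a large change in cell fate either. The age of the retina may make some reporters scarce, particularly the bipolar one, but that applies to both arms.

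So is there anything to hold the repressor at a GFP reporter? There would be if that construct carried UAS sites, or if the fusion used the binding domain of a retinal factor that recognized its enhancer. A fusion of that second kind could also disturb development broadly enough to move other reporters. Neither applies here. Gal4 comes from yeast, and the UAS sites are on the target reporter alone. Delivering separate plasmids to the same cells is routine in reporter work, and is not in itself a reason to expect repression of one to carry over to the others.

The fusion should therefore turn down its target while leaving the rod, cone and bipolar percentages close to those with the repressor domain alone. Similar percentages mean similar sorting times, so I would go ahead with equal slots for both effectors. I would allow more time in both arms for whichever enhancer labels the fewest cells, and simply analyze the enhancerless backbone, since it may never supply 20,000 positives.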